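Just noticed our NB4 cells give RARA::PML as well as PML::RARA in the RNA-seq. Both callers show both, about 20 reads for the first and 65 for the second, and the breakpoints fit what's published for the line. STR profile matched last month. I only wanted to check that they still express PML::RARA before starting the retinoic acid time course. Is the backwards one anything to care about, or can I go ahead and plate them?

Go ahead and plate them. RARA::PML is the expected reciprocal product of the t(15;17): one derivative chromosome makes PML::RARA and the other makes RARA::PML. It is also expressed in most patients with acute promyelocytic leukemia, and the two needn't give equal read counts because they use different promoters.

With both callers finding PML::RARA at the published breakpoints and a recent STR match, you have the confirmation you wanted. If you follow the fusion during the time course, use a western blot, since retinoic acid degrades the protein and the transcript can persist even when the cells are differentiating well.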